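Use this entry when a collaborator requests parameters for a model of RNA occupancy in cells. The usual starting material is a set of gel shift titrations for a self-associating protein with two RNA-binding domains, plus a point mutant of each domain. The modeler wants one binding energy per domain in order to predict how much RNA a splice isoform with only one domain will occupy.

The usual approach converts mutant Kd values directly into energies, but a weakened mutant may multimerize, making the isoform prediction misleading.

1. Compare variants on one gel, because a slower mutant band, even a lone one, may contain extra protein.
2. Size complexes by gel filtration at three or more protein concentrations across the transition, because growing mass suggests multimers.
3. Supply ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only for matching stoichiometries, since assembly otherwise enters the number.
4. For mismatches, send apparent Kd values with sizes, and measure verified monomeric deletions to check the prediction independently.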